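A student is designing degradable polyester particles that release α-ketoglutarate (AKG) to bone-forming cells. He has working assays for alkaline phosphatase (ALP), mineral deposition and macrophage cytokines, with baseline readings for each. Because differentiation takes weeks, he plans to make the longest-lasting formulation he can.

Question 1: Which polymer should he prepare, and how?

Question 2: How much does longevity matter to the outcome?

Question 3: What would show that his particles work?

Answer 1: He should build the polyester with 1,8-octanediol, chosen because pre-osteoblasts tolerate it. He should stir it with equimolar AKG for 36 hours at 120 °C under vacuum, without catalyst. Making the particles smaller by sonication and more hydrophilic with some polyethylene glycol improves their activity further.

Answer 2: Longevity matters less than what the polymer breaks into. The cells ingest these particles and receive a diol molecule with each AKG. Pursuing slow hydrolysis leads to 1,10-decanediol, whose particles inhibit differentiation and intensify inflammation in stimulated macrophages, probably partly through diol toxicity. Octanediol particles encourage differentiation and have little effect on those macrophages. A difference of two carbons can thus reverse the result.

Answer 3: ALP and mineral must both surpass untreated, diol-only and size-matched PLGA controls. He should also read macrophage cytokines with and without lipopolysaccharide. Testing free diol alone is insufficient, since ingestion may raise exposure inside cells. The ranking rests on only two diols in culture, so he must confirm it with finished particles in his own cells.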